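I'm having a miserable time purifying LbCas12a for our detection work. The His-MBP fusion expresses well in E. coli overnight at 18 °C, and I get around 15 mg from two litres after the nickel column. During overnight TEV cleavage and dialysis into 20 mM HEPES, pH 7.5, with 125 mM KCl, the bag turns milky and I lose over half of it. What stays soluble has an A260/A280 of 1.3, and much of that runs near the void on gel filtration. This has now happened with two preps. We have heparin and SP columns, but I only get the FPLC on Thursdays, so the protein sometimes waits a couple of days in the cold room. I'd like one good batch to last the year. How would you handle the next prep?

I would keep the salt high throughout cleavage and remove the nucleic acid early. Cas12a is prone to precipitating in low salt once it loses MBP, and your A260/A280 of 1.3, against about 0.6 for clean protein, indicates bound nucleic acid that probably contributes to the void peak.

Lyse in 20 to 50 mM HEPES pH 7.5, 1 M NaCl, 5% glycerol, 1 mM TCEP and 20 mM imidazole, with protease inhibitors, and sonicate well. Wash the nickel column with 15 to 20 volumes of this buffer, then elute in 500 mM salt. If the ratio is still above about 0.8, treat the next lysate with roughly 0.1% neutralised polyethyleneimine at high salt, testing a small portion first. I would avoid Benzonase or DNase, since traces can cleave your reporter.

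Freeze the pellets and do the nickel step on Wednesday. Cleave overnight at 4 °C with the protein at 1 to 2 mg/mL or less, dialysing against 20 mM HEPES pH 7.5, 500 mM KCl, 10% glycerol and 1 mM TCEP. Alongside, cleave small samples at 250 and 125 mM salt, then spin and compare them to see how much dilution it tolerates.

On Thursday, spin, dilute to about 250 mM KCl immediately before loading onto heparin, and elute with a gradient to 1 M. Heparin is my choice over SP because it competes with bound nucleic acid. Keep the flow-through in case you need to reload at lower salt. Pool fractions with ratios below about 0.7, run gel filtration that day in the dialysis buffer, and take only the monomer peak. If cleavage still causes precipitation, leave MBP on and test the fusion, which is often adequate for detection.

Concentrate to 2 to 5 mg/mL, snap-freeze single-use aliquots and store at minus 80 °C. Check a thawed aliquot with and without target to confirm activity and low background. Even 3 mg provides about 20,000 reactions at 50 nM in 20 µL, so pool narrowly for purity.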